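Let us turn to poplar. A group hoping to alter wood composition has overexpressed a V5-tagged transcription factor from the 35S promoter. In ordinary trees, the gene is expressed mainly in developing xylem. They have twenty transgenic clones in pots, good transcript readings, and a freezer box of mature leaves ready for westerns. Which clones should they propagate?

Notice that the gene belongs in xylem, while the freezer holds leaves. Leaves can break down a regulator so quickly that even heavy transcription yields no band. Peel back the bark, scrape off developing xylem, and blot it against leaf and wild-type samples. The pattern is not established for every factor, so let that comparison decide the tissue for all twenty clones. For unexplained blanks, expose the clone's living leaf protoplasts to 50 µM MG132 for two to four hours. A band missing from the DMSO control implicates proteasomal destruction.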